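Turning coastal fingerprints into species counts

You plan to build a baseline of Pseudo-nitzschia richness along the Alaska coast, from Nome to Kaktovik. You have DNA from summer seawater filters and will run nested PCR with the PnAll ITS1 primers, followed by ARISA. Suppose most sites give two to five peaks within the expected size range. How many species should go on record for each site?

Counting every peak overstates richness here. These primers also amplify the diatom Fragilariopsis oceanica, whose common 190 bp peak adds a false species and shrinks every true species' proportion. Calibrate sizes against sequenced products and classify peaks before counting. Never count 190 bp as Pseudo-nitzschia. First try using only confirmed sizes: 142, 147, 150/151 (one species), 168, 178 and 180 bp. Compare with all-peak results to see whether the baseline changes. Unassigned peaks could include real Pseudo-nitzschia, so label your counts "confirmed species only" and list the F. oceanica and unassigned signal shares beside them.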